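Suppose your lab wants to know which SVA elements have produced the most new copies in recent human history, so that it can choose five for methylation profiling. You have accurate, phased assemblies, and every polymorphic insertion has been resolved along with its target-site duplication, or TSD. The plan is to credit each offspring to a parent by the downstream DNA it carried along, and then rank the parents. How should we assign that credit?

Your ranking depends on which transductions you count. They can be just 9 bp or so, often only the parent's TSD, so a 30 bp cutoff loses real offspring. Align those insertions to candidate parents with their flanks. Give credit when the extra bases match directly after a parent's tail, starting with its TSD, and unrelated flanks rarely match as well. Demanding unique mapping also penalizes prolific parents, because their other offspring in the reference create extra hits. Set aside hits followed by poly(A) or sharing a TSD pair with an SVA, and seek the parent upstream of what remains.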